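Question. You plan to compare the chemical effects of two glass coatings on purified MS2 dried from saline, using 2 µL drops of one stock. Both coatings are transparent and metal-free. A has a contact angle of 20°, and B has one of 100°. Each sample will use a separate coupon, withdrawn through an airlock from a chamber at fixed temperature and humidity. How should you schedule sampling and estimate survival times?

Model answer. Frequent sampling will not disturb the remaining deposits, given the separate coupons and the airlock. The timetable does, however, rest on an assumption that both groups start alike, although their equal loads will cover unequal areas. Where persistence depends on how closely material is packed, that builds in a head start which later measurements cannot distinguish from a treatment effect.

Drops on B will wet about a fifth of the area that they wet on A. Denser deposits of virus remain detectable longer, so B would tend to need a longer schedule, and the analysis would wrongly assign the extra time to its chemistry.

The inocula must therefore be matched in infectious units per wetted area before times are chosen. Confine equal doses and volumes to equal areas, or else scale concentration to the measured footprint and report doses and drying times. Begin several logs above detection, and allow coupons for a tenfold lower density, sampled more closely at first because it may last only about a fifth as long. Continue from deposition until titres are undetectable. Fit log titre against log time, omitting time zero and allowing curvature, and compare crossings of a common detection limit, with confidence intervals, at matched density.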